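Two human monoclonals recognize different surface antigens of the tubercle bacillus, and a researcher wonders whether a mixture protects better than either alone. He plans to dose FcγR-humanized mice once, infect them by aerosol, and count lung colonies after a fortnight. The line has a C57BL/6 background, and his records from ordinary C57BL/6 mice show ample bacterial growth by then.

**Do his records predict the control counts?**

They may not. Untreated humanized mice can carry fewer lung bacilli at a fortnight, catching up by week four, so the mixture's added benefit could be hidden.

**What should he change?**

He should count at about three weeks, dosing one day before and ten days after infection. Evidence for this timing is limited, so an untreated time course in his colony is worthwhile.

**Will anti-human antibodies spoil the longer experiment?**

That is unlikely, because they generally rise only after four to five weeks.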